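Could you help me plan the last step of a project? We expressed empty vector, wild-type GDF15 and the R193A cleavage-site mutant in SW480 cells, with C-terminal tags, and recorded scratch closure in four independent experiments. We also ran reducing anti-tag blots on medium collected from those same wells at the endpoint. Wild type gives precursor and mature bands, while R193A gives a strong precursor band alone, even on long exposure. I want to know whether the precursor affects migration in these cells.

Your blot comes from the medium of the very cells you assayed, and it shows no mature protein from the mutant. Such mutants mislead when they are moved into an unchecked line whose proteases may cut elsewhere, as can happen with R193A in Caco-2. You have already excluded appreciable escape in your host, with wild type showing that the mature band is detectable.

Go ahead with the usual analysis. Calculate percentage closure, compare R193A with empty vector and wild type using experiment as a blocking factor, and read a difference from empty vector as an effect of expressing the precursor in SW480.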